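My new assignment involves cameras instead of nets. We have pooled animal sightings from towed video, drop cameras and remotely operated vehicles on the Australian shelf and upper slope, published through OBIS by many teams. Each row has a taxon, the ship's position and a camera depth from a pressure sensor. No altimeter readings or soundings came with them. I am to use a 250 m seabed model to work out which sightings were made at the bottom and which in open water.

A camera skimming the seabed has almost no margin against a gridded depth. If the ship was over slightly shallower ground, a good sighting could appear underground, along with every other animal at that station. That mechanism is plausible but unproven. Still, deleting such rows from pooled shelf data can remove around half and leave a remainder that is only a few percent benthic.

I need two tallies. The first covers sightings deeper than 500 m located on the shallow side of that contour. I'll exclude these, and I expect a fraction of a percent.

The second uses d, camera depth minus model depth, both positive downward, with a tolerance t from the stated depth accuracy. Values below −t mean open water, values within ±t mean bottom, and values above t get a flag. Flagged sightings stay on file but outside the habitat split.

Other groups' findings differ, so I'll measure both rates on a random subset, vary t, and tabulate flags by provider and deployment. If attached sponges are mostly flagged, my filter is hiding real bottom coverage.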